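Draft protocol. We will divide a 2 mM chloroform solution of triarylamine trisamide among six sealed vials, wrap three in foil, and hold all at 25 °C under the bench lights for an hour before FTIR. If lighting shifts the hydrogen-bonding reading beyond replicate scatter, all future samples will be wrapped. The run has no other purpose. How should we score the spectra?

Comments. The standard score assigns a band's entire loss to one process, so it overstates that process whenever another removes the same band. That may well happen here. Light can generate radical cations, a few percent of which alter the spectra of many more molecules, probably by mixed-valence association. Free N–H loss then gives only an upper bound on bonding.

To mislead you, though, this would need a decision that rests on why the band fell. Yours rests only on whether the reading moves, and oxidation and real assembly would both call for foil. Use the standard score.

1. Integrate the free N–H band near 3433 cm⁻¹ to obtain A.
2. Calculate 1 − A/(cℓε), using total concentration, path length and the absorptivity of dissociated neutral molecules.
3. Wrap future samples if the two groups differ beyond replicate scatter.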